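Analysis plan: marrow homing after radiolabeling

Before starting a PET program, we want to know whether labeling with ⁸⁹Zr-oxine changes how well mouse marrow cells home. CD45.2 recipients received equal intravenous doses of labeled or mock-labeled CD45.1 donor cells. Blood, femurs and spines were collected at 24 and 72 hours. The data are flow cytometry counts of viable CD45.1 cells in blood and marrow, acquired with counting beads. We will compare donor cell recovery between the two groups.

The analysis will be a standard comparison of cell counts. Bone and blood measurements in ⁸⁹Zr-oxine experiments become misleading when radioactivity stands in for cell number, because dying cells release zirconium that circulates and settles in the skeleton. Experiments with that readout need deferoxamine before injection and throughout imaging. Our endpoint is a donor surface marker on viable cells. Released zirconium cannot make a host cell CD45.1-positive, so neither chelation nor a background correction is needed.

1. Gate on single, viable, CD45.1-positive cells, using the same gates for both groups.
2. Calculate the cells in each tube as donor events × beads added ÷ bead events, then scale for the fraction of the sample stained.
3. Express marrow recovery as 100 × donor cells recovered ÷ cells injected, and blood results as cells per milliliter.
4. Report the ratio of labeled to mock-labeled recovery at each time, with a confidence interval, treating each mouse as one observation.

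A ratio clearly below one will be read as reduced homing or survival after labeling.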